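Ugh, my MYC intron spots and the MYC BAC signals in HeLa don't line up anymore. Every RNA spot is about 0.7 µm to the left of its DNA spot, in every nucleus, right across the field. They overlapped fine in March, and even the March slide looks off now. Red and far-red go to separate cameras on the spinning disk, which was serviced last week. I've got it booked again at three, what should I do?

Your two cameras were almost certainly knocked out of register during the service. A shift in one direction in every nucleus, which also shows up on a previously good slide, points to the microscope, so there is no need to repeat the FISH.

Message the facility manager now so they can join you at three, and take the March slide and a slide of 100 or 200 nm multicolour beads, such as TetraSpeck.

1. Before adjusting anything, take bead stacks in red and far-red with your usual objective, dichroic, binning and camera crop, at 0.2 µm steps. Get a few dozen unsaturated beads covering the centre and corners. They should show the same 0.7 µm shift. Save these stacks, because you need them to correct anything acquired since the service.
2. Image the same field with both channels going sequentially to one camera, if the filters allow. If the shift disappears, the fault is in the dual-camera path.
3. Check whether the software's alignment correction was reset or switched off, and whether the camera crops match. Ask the manager to check that the splitting dichroic is seated properly and then realign the second camera.
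4. Take fresh bead stacks and fit a 3D affine correction for what remains, since the service may also have changed rotation or focus. Test it on a different bead field, aiming for residual errors below about 50 nm laterally and 100 to 150 nm axially.
5. Reimage the March slide, which should look as it did originally, then carry on with your samples.

If you can't get beads, anything that shows in both channels, such as autofluorescent specks, will confirm the shift. If nobody can realign it today, use one camera, which costs little with fixed cells, or acquire as it is and correct using the beads.

Don't calculate the correction from the MYC spots themselves, as that could erase real RNA to DNA separation.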